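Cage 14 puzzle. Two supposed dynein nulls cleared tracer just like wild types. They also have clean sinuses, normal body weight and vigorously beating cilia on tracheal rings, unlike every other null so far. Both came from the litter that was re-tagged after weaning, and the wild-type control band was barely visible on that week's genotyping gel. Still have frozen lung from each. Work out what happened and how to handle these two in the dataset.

Those two are almost certainly not nulls. My best bet is that they're heterozygotes miscalled because the wild-type reaction was failing, so only their mutant band showed. A mix-up at re-tagging is the close second. With clearance, sinuses, weight and ciliary beating all normal, a biological rescue is very unlikely.

Extract fresh DNA from both frozen lungs, using a clean blade for each, and genotype it alongside known wild-type, heterozygous and null DNA and a no-template control. Use fresh reagents, and accept the run only if the heterozygous control shows both bands clearly. Rerun the original biopsies too if you have them, because that comparison separates the two explanations.

If lung and biopsy are both heterozygous, it was the PCR. If the biopsy is null but the lung carries a wild-type allele, the animals or tubes were swapped. A fully wild-type lung also suggests a swap, since a weak wild-type reaction wouldn't create a mutant band. Either way, retype the whole litter and anything else called on that gel, because a swap could have left true nulls among your controls.

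Keep both mice out of the analysis until the results are back. If they carry a wild-type allele, reassign them to their verified genotype, counting heterozygotes as controls only if your design already does. Apply the same rule to every retyped animal, record the original and corrected calls, and report whether omitting the two changes your conclusion. If the DNA doesn't give a clear answer, exclude them as genotype unverified, along with any equally uncertain littermates. Don't relabel them on phenotype alone, since clearance is the outcome you're testing.

Should both lungs really come back null, keep them as nulls, sequence across the mutation and check lung RNA for a residual or alternatively spliced transcript. For future litters, repeat any gel with a weak control and take a fresh ear punch whenever a mouse is re-tagged.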